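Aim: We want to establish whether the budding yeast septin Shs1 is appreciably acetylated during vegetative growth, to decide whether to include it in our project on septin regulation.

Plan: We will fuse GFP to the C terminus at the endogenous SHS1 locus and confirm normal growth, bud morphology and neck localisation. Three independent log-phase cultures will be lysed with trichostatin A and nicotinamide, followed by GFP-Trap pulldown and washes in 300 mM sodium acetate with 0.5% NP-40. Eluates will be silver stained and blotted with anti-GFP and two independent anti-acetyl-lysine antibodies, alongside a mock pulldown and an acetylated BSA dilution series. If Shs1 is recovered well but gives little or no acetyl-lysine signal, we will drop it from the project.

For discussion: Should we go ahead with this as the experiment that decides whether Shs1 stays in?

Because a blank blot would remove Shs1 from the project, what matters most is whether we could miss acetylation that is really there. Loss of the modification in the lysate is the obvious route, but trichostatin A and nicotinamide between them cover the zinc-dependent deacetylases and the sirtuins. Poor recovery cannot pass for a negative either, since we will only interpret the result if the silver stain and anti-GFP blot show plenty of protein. But would the fusion be acetylated as native Shs1 is? GFP on the tail could obstruct an acetyltransferase or alter contacts needed for modification elsewhere in the protein. Our growth, morphology and localisation checks would not necessarily notice, because Shs1 might lose its acetylation and still assemble at the neck. All three cultures and both antibodies would then agree on a blank that we had created ourselves. We cannot say how likely this is, and a smaller tag in the same place could carry the same risk.

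Since Shs1 belongs to a stable septin complex, we can recover it without tagging it. We should put GFP on Cdc11, pull down the complex with the same inhibitors and washes, and read the untagged Shs1 band with both antibodies. Native Shs1 runs near Cdc3, so a parallel pulldown from an shs1 deletion strain should confirm that we have identified and resolved it.

That experiment should make the decision. We will drop Shs1 only if the untagged protein is recovered well and still gives little or no signal.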